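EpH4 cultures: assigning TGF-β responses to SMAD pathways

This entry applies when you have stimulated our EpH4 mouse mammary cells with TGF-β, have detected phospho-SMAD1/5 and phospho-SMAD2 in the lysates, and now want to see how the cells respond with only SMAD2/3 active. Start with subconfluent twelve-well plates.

1. Apply 1 µM LDN-193189 together with 0.125–0.25 µM SB-431542. LDN-193189 alone stops BMP-induced SMAD1/5 phosphorylation but leaves some after TGF-β, possibly because inhibited ACVR1 still offers SMAD1/5 to TGFBR1.
2. Run unstimulated, vehicle and single-drug controls, because the leftover amount needs measuring.
3. Lyse at the peak, about an hour after adding TGF-β, since later fading imitates inhibition.
4. Blot both phosphoproteins and keep the lowest SB-431542 dose that completes the SMAD1/5 block with phospho-SMAD2 nearly unchanged. Higher doses suppress both pathways.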